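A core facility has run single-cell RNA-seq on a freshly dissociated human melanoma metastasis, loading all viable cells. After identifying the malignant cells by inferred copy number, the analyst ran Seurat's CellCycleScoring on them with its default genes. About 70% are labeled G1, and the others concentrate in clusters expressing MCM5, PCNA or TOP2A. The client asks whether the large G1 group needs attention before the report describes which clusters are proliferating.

**Background:** Cycling cells switch on groups of replication and mitosis genes, and Seurat scores each group against control genes of similar average expression. Cells negative for both receive the G1 label by default.

That fallback can mislead when purified S-phase cells from a system unlike the markers' source, such as mouse embryonic stem cells, are scored alone. Most may then be called G1, and staging needs DNA measurements or markers validated in that system.

**Assessment:** This sample is a human melanoma, the kind of material the default lists came from, and it was not selected by phase. Tumors commonly contain many cells that are not dividing. A large group with neither program, beside smaller groups expressing replication or mitosis genes, is the expected picture.

**Action:** Keep the default labels. Calculate each cluster's cycling fraction as its S plus G2/M calls divided by its total cells. Report these as expression-based estimates, and describe the remainder as G0/G1, since the scores do not separate those states. No paired DNA sequencing is needed.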